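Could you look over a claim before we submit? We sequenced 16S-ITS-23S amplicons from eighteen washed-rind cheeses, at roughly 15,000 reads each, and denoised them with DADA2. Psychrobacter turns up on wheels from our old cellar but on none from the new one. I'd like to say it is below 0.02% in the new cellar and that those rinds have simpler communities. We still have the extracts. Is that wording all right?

Please hold both claims for now. Your 0.02% is 3/N, which assumes Psychrobacter DNA becomes classified reads as readily as everything else. Allowing for its relative recovery, r, the bound is about 3/(N × r). With these long amplicons, r can be so small that a genus at 10% or more leaves no reads. The old cellar offers no protection, because a genus can be recovered from some samples and lost from others.

Here is my plan, in which the third step matters most.

1. Take a mock community, preferably containing your own rind isolates, from extraction through classification. Confirm that every member appears. A pass applies only to the strains included.
2. Classify the new-cellar reads before length filtering and DADA2. Look through unassigned variants and related genera too. An empty search still leaves failed amplification possible.
3. Run short-read V3–V4 sequencing on the saved extracts, alongside known positives and extraction blanks. The different primers give you a separate look at the same DNA.
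4. Wherever Psychrobacter clearly exceeds the blanks, record the original zero as a false negative. Wherever it does not, quote the short-read assay's validated detection limit, as a share of 16S copies.
5. If you cannot do that before submitting, remove the percentage and write: "Psychrobacter was not detected in new-cellar rinds by 16S-ITS-23S sequencing (about 15,000 reads each). This assay can miss abundant genera, so the result does not establish absence or rarity."

Use the short reads to test the simplicity claim as well, since lost genera reduce apparent richness and inflate the remaining percentages. Your long reads are still useful for tracing detected variants between wheels.

Labs report mixed experiences with such losses, and your kit may perform well. The mock and the second assay are how you find out.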